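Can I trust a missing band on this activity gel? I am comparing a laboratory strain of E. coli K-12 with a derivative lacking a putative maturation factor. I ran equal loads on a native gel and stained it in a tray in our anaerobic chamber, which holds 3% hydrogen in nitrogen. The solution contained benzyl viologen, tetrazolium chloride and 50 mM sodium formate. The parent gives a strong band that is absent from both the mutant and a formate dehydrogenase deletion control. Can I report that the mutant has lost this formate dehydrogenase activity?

Yes, report the loss of detectable activity, and keep staining in the chamber as you have been.

Chamber gas becomes a problem when you are cataloguing hydrogenases. Hydrogen is their substrate and helps reactivate oxidized [NiFe] enzymes, and a 3% atmosphere supplies only about a thirtieth of what dissolves under the pure gas. Even a major complex can then stay invisible, so those gels belong in a sealed vessel under 100% H2.

Your enzyme takes its electrons from formate, which you supplied at 50 mM, and the deletion control ties the band to formate dehydrogenase. The chamber only has to keep oxygen away. More hydrogen would do nothing useful for this reaction and could bring up unrelated hydrogenase bands.

Repeat the comparison with independent cultures, matching load and staining time, and confirm the loading with a protein stain. A strip incubated without formate will show that the band depends on that substrate. Describe the result as lost activity, since you would need a blot or mass spectrometry to say whether the protein is also gone.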